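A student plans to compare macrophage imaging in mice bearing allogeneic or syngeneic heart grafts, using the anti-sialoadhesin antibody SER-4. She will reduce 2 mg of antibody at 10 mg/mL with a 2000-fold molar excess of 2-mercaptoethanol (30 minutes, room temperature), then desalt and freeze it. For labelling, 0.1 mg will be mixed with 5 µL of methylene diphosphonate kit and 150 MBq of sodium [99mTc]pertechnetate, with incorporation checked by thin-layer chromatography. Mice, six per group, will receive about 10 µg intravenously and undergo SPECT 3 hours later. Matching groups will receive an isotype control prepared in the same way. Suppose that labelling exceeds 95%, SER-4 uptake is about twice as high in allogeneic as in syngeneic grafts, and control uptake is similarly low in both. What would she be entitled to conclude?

Let's start with whether the antibody survives. We have about 13 nmol in 200 µL, so the mercaptoethanol is roughly 130 mM. That is a conventional brief reduction, which opens mainly interchain disulphides while the folded binding domains stay associated. We then offer 670 pmol of antibody about 8 pmol of technetium-99m, or perhaps several times that counting technetium-99. Most molecules carry no metal, and thiols won't run out. Chromatography doesn't prove binding, but dead antibody should behave like the identically treated isotype. Some lost activity would weaken the contrast without creating it.

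Next we consider supply and timing. Each mouse gets roughly 67 pmol and 15 MBq, with about 70% of the activity remaining after three hours of decay. Sialoadhesin in spleen, liver and marrow can capture much of that dose quickly, while IgG enters other tissues slowly. Both groups have those sinks, though, and explaining the result would take roughly twice the blood exposure in allograft recipients. That is unlikely, and blood and spleen counts would check it.

Could rejecting grafts simply be leakier? If leak or blood pooling explained the doubling, we would expect the isotype to rise too, and it doesn't.

She can conclude that SER-4 detects antigen-specific uptake that is about twice as high in allogeneic grafts at three hours, consistent with more sialoadhesin-positive macrophages, more sialoadhesin per cell, or both. The ratio reflects accessible target, so it needn't mean exactly twice as many macrophages. Staining the grafts would separate cell number from expression.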